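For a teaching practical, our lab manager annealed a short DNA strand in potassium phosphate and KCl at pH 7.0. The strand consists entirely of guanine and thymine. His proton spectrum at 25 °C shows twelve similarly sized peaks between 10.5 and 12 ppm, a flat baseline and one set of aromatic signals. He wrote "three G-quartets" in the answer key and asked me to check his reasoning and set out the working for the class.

Most people would first count the Hoogsteen imino protons and divide by four, and that is appropriate here.

A neutral spectrum can give too low a count when loop cytosines pair and stack on an outer quartet. Exchange between protonated and neutral pairs can broaden all four of that quartet's iminos beyond detection, and cooling may not recover them. Such a sample needs a pH series, extending below pH 6, without reannealing. This strand, however, contains only guanine and thymine. It cannot form a C•C pair, and neither base takes up an extra proton appreciably near pH 7. The class can work from the existing sample as follows.

1. Confirm that the spectrum was acquired with an adequate relaxation delay and with water suppression that excites the imino region evenly. Avoid presaturation, which can weaken exchangeable proton signals.
2. Phase the spectrum and correct its baseline.
3. Inspect the aromatic region for additional conformers. The single set of signals here supports treating the iminos as belonging to one fold.
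4. Integrate all the guanine Hoogsteen imino signals to obtain A. Use areas, since one peak can contain several protons.
5. Average the areas of several resolved one-proton iminos to obtain a.
6. Calculate the number of quartets as A/(4a). Twelve equal one-proton signals give three.
7. For structural confirmation, record a NOESY in the same buffer and trace the cyclic H1–H8 contacts around each quartet. If an assignment is ambiguous, or a peak might belong to a protected thymine, resolve it with a site-specific nitrogen-15 label.

The manager's reading is sound. He can keep three quartets in the answer key, and the practical needs no added titration.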